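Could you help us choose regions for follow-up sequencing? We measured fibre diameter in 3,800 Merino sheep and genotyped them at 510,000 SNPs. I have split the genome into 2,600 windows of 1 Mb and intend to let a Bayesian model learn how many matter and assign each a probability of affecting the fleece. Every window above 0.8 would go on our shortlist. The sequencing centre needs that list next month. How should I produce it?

The proportion of windows containing causal loci does not change with marker density, and every probability on your shortlist depends on it. With your excess of SNPs, a common effect variance can admit nearly every window, while window-specific variances leave the proportion near its starting value.

First estimate it on about 50,000 evenly spaced SNPs with a common variance, starting chains at 0.04 and 0.4. Support comes only from simulation, so confirm that you can recover known proportions simulated on your genotypes. Then fix the posterior mean, fit all 510,000 SNPs and build your shortlist.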